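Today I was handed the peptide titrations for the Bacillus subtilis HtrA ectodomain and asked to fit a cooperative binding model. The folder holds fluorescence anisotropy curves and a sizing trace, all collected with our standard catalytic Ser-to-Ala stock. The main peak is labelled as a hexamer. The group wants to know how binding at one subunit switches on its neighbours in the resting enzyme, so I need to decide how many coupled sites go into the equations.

The obvious move is to fix six sites, perhaps after refolding to clear host peptides. But refolded protein is still mutant, and that substitution can itself alter assembly, making a monomeric enzyme appear hexameric. That isn't established for HtrAs generally, so I'll check ours. I need otherwise identical wild type, which may well purify intact. Once it proves full length and digests β-casein, I'll size it beside the mutant, substrate-free and at matching loads. Its state determines my model. Three sites is no safe fallback either, since Gram-positive ectodomains can be monomers, with no resting neighbours to switch on.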